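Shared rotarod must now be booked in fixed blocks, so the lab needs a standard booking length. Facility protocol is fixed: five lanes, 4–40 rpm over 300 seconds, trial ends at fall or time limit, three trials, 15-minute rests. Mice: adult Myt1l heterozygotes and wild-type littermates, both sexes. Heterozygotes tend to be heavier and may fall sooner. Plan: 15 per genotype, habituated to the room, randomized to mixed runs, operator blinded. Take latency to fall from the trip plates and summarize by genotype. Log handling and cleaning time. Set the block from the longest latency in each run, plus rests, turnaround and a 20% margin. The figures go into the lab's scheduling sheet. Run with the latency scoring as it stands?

I need these latencies to tell me how long a run occupies the rotarod, so the question is whether the trip plates stop the clock when a trial really ends.

The obvious weakness is passive rotation. A mouse can cling to the rod and ride around without triggering its plate, which would inflate a measure of coordination. But the facility protocol ends a trial at a fall or the time limit, so a clinging mouse is still using the machine. The plate records the time I need. Scoring the first passive rotation instead would make the booking too short.

Heavier heterozygotes may fall sooner, which would confound a claim about Myt1l and motor function. These genotype summaries only go into a scheduling sheet, though, and the block comes from the longest latency in each mixed run. Why the other mice fell earlier doesn't affect it.

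Could the sample underestimate later runs, perhaps with better performers? Thirty mice in five lanes give six runs and eighteen trials, including any improvement across the three attempts. The protocol also caps a run at three five-minute trials plus two 15-minute rests, or 45 minutes before turnaround. If the longest latencies were around 200 seconds, I would get 40 minutes, which the margin raises to 48. Even 150 seconds gives 45 with the margin. The fixed rests dominate, so an occasional mistriggered plate would barely move the answer either.

That leaves handling and cleaning, which the protocol doesn't cap, but both are being logged and included. Nothing here makes the score misleading for booking purposes. I'll run it with the latency scoring as it stands.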